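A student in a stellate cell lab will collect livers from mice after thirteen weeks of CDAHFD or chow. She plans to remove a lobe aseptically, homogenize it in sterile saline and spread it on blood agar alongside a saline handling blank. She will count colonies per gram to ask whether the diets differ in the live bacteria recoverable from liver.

**1. When does work on CDAHFD liver call for antibiotics in the buffers?**

They are called for when isolating stellate cells. Such preparations are consistently contaminated without them, at least in the facility where the problem is known. Adding penicillin, streptomycin and gentamicin after the initial EGTA perfusion reduces that contamination.

**2. Should this student add them to her saline?**

She should not. Bacterial growth is her measurement, and antibiotics carried onto the agar would suppress the colonies she wants to count. A liver containing live organisms could then appear to have none. Aseptic handling with plain saline suits her question.

**3. How should she run and read the experiment?**

She should handle both diets alike and examine the blank first, repeating the collection if it grows. With a clean blank, counts well above chow indicate live bacteria in the CDAHFD tissue, although they do not show how those bacteria arrived. Her design already includes these controls, so she should proceed with it and leave antibiotics out.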